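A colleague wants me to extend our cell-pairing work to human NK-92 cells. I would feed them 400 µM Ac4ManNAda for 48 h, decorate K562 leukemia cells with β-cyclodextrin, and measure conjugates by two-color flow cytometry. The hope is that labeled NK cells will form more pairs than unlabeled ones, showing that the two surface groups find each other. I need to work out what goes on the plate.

More pairs would prove the point only if labeling left the NK cells otherwise unchanged. In RAW 264.7 macrophages it doesn't. This exact treatment raises CD11b and takes CD86, F-actin and migration to approximately LPS levels with no cyclodextrin around, yet induces no nitric oxide over the following day. For NK cells it's an open question, so I'll test it.

First come cyclodextrin-free cultures, all for 48 h: untreated, matched solvent, the label, 400 µM amantadine for the tag alone, and 2 mM ManNAc for the sugar alone. ManNAc enters cells poorly, hence five times the dose. I'll add 400 µM Ac4ManNAc too, because a response to it would point to the acetylated sugar, and then swapping out adamantane might gain us nothing. The labeling stock gets an endotoxin test.

Next I'll stain for activation. CD11b and CD86 are the macrophage readouts, so I'll add CD69 and F-actin for NK cells and run RAW 264.7 alongside as a positive control. There, CD11b should rise with amantadine and not ManNAc, with both keeping MTT at 70% of untreated or better. Labeled RAW cells lose roughly a third of their MTT signal from slowed growth rather than death, so I'll check any NK drop with a viability dye. I'll also compare labeled and solvent-treated NK cells on unmodified K562.

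The part that matters most uses one labeled NK batch and three targets: unmodified K562, K562 treated with 50 µM DSPE-PEG2000-β-CD for 2 h, and tagged K562 pre-blocked with excess amantadine. I'll mix 1:1 for 4 h, sampling early as well because NK-92 cells kill K562. I don't expect complete blocking.

If labeling changes neither the markers nor pairing with unmodified targets, confounding is likely minor and I'll carry on with the target comparison. If anything rises, labeled NK cells with unmodified K562 become my baseline, and I'll count only blockable conjugates above it as recognition.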